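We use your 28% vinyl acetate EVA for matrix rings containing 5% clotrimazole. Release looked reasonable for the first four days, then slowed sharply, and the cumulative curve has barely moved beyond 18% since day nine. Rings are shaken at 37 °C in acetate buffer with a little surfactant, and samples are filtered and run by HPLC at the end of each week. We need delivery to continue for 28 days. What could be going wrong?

I'd suspect the release test first. A matrix ring at 18% on day nine should reach roughly 30% by day 28, even with normal slowing.

1. The medium may be saturating, as clotrimazole is poorly soluble. Measure its solubility in your buffer at 37 °C, replace the medium completely each day, and increase volume or surfactant to stay below a third of saturation. Try 0.5 to 1% sodium lauryl sulfate.

2. Drug may be disappearing before analysis. Clotrimazole hydrolyses in acid, and can precipitate or stick to filters. Compare a standard in medium fresh, filtered and after a week's storage. If recovery falls, dilute samples with methanol immediately, centrifuge and inject that day.

3. Drug may be crystallising in the EVA after processing, reducing the dissolved fraction that drives release. Look for surface bloom, and compare fresh and aged slices under polarised light.

The quickest check is to move a stalled ring into plenty of fresh, stronger medium and assay promptly each day for three days. A sustained recovery implicates the test. Meanwhile, extract another ring: much less than 82% remaining means you have been missing released drug.

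If the drug is still there and release stays slow, try a thinner cross section or a higher vinyl acetate grade. Judge the result against your daily dose target, since the ring needn't empty.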